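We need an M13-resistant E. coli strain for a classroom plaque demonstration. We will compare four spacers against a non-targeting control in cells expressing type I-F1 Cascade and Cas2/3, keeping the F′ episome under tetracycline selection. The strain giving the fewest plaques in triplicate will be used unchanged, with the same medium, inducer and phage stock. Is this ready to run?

Losing the episome, and with it the phage's receptor, could mimic immunity, but your selection covers that. I also considered that the count merges two means of protection, so either could be credited with the other's work. Cascade can suppress M13 without Cas2/3, which is why plaques can make dead nuclease mutants look functional. A claim about degradation would need plasmid transformation scored against Cascade alone.

That error arises only when protection is attributed to a component, however, and you make no such attribution. Binding may well supply all of your resistance, yet the winning strain will be just as resistant in class, where the conditions are identical. You are measuring the very property that you want.

Run it as written. Plate the phage dilutions, calculate plating efficiency relative to the non-targeting strain, and keep the strain with the lowest value.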